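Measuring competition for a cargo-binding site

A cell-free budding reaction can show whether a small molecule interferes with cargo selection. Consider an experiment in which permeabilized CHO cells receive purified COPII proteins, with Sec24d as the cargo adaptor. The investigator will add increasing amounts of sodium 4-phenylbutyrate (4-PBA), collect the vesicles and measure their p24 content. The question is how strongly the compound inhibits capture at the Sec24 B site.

The first choice is the buffer's anion. The B site uses arginines to hold the carboxylates of export signals and 4-PBA, and acetate occupies those same residues in human Sec24a crystals grown in 500 mM acetate. Conventional budding buffers contain 110–160 mM acetate. This may be enough to compete and conceal some inhibition, although an effect in solution, including on Sec24d, has not been demonstrated.

Chloride is a working alternative, recommended from successful use rather than from a direct comparison. Cells can be permeabilized and first washed in acetate, but the last wash and the reaction use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Coat proteins are stocked in 500 mM NaCl. Glutamate is also a carboxylate and should not be assumed safe.

Each drug concentration is paired with equimolar NaCl, and a reaction without coat defines the background. Dividing p24 packaging by that of B-site-independent syntaxin 5 corrects for vesicle yield. Plot this ratio against dose, expecting it to fall by about half at 10 mM.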